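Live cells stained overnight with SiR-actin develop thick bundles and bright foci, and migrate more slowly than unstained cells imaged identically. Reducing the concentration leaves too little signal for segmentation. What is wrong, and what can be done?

The likeliest problem is that the probe is stabilising actin. SiR-actin is derived from jasplakinolide and binds tightly, so prolonged exposure can slow filament turnover, producing bundles, aggregates and slower migration. Since lower concentrations leave too little signal, I would switch labels.

The closest replacement is SiR-XActin, a different far-red compound that binds much more weakly and perturbs actin less. Add 0.5 to 1 µM about two hours before imaging, without verapamil, and keep it in the medium, because it washes out quickly. Cell types differ, so choose the lowest dose that segments well. Alternatives are SPY555-FastAct, SPY650-FastAct, or low expression of Lifeact or F-tractin. Any of these can perturb actin, so check speed against unlabelled cells.

If you only need cell outlines, you can use a cytoplasmic dye such as CellTracker Green or Deep Red. Start at about 0.5 to 1 µM for 30 minutes in serum-free medium, wash, and allow an hour of recovery in complete medium. A membrane dye such as CellMask defines thin edges better but internalises over hours. For movies lasting days, use stably expressed cytoplasmic or membrane-targeted fluorescent protein. Cellpose on phase-contrast images may remove the need for any label.

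If you must keep SiR-actin, try 50 to 100 nM for a few hours and recover signal with 2 × 2 binning or a higher numerical aperture objective. Even 100 nM can cause aggregates and blebs within hours in some cells. Avoid boosting the signal with verapamil, which raises the intracellular dose and can worsen the damage.

Two other things could contribute. The dye can add phototoxicity that illuminated, unstained cells escape, which calls for less light and longer frame intervals. If you already use verapamil, it may itself slow migration and should be dropped.

To distinguish these, run unstained cells with matched DMSO, stained cells with your usual illumination, stained cells followed only in transmitted light, and verapamil alone if relevant. Take one fluorescence image of the transmitted-light group at the end. Bundles and slowing there, with normal controls, implicate the probe, whereas problems only after repeated excitation implicate light. Include your replacement label in the same run, and accept it if speed and morphology match unstained cells. Treat the existing stained migration measurements as perturbed.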